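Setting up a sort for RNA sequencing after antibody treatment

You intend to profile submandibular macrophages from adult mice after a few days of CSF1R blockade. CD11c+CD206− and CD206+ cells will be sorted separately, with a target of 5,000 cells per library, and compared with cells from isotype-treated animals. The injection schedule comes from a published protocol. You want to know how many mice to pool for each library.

Likely trouble: Pools based on untreated yields may deliver too few cells. The antibody removes much of the CD11c+CD206− population. The rarer CD206+ population comes through relatively well in some settings and is greatly reduced in others, and nobody knows whether dose, route or another factor accounts for the disagreement between labs. A published schedule therefore cannot guarantee your yield.

What to do:

1. Draw up a provisional budget with only 5–20% of each subset remaining. This range is a placeholder until you have measurements.

2. Treat three or four mice with the antibody, dose, route and timing you will actually use. Give isotype antibody to an equal number of the same age and sex. This is the most important step.

3. Analyse one gland from each mouse by flow cytometry with counting beads, and express each subset as cells per gland. Most CD45+ cells here are macrophages, so the denominator shrinks with depletion and a steady percentage can hide a large loss.

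4. Section the second gland and stain for IBA1 and CD163, which substitutes for CD206. Flow cytometry reportedly misses a share of CD206+ cells.

5. Compare the methods. If both show fewer CD206− cells and preserved CD206/CD163+ numbers, the regimen is selective for cell number, although the remaining cells could still have altered function. If both subsets decline, however unequally, do not explain expression changes by the loss of just one.

6. For each subset, multiply the cells required by a safety factor such as 1.5, divide by the yield per treated mouse, and round up. For your libraries, that is 7,500 divided by the yield. Allow for sorting losses and for whether you will harvest one gland or both.

7. Compare the two answers, since either subset may be limiting. Use the larger as the pool size, multiply by the number of biological replicates, and order that many mice for the treated arm.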